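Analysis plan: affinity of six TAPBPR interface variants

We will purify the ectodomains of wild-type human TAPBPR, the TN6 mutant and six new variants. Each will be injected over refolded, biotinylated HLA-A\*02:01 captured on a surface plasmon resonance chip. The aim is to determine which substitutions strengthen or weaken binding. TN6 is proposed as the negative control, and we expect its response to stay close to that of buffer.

TN6 fails as a negative control when intracellular TAPBPR is overexpressed in tapasin-knockout human cells, because it still restores surface MHC-I there. This study measures binding between purified TAPBPR and folded HLA-A\*02:01, which is the very interaction that TN6 disrupts. The control is therefore suitable, and the standard analysis applies.

1. Pass each ectodomain through a size-exclusion column into running buffer and measure its concentration. Aggregates distort responses, and concentration errors carry straight into the affinity estimate.

2. Use one batch of HLA-A\*02:01 with the same peptide throughout, since the bound peptide affects TAPBPR binding. Leave a reference channel without MHC-I.

3. Inject a dilution series of each protein, aiming to span about one tenth to ten times its expected dissociation constant. Take TN6 up to the highest concentration used for any variant. Intersperse buffer blanks and repeat a wild-type injection periodically to track surface activity.

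4. Subtract the reference channel and then the buffer blank. Accept runs in which wild type gives a reproducible, concentration-dependent response and TN6 remains near baseline. Investigate any substantial TN6 signal as possible aggregation or nonspecific sticking.

5. For injections that reach a plateau, fit R = Rmax × C/(KD + C), where R is the equilibrium response, Rmax is the response at saturation, C is the TAPBPR concentration and KD is the dissociation constant. Give only a lower bound on KD when the curve does not approach saturation.

6. Repeat with independent protein preparations. Report each variant's KD divided by the wild-type KD, with a confidence interval calculated on the log scale. A ratio below one indicates tighter binding.

We will keep TN6 as the negative control and rank the six variants by their fitted affinities.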